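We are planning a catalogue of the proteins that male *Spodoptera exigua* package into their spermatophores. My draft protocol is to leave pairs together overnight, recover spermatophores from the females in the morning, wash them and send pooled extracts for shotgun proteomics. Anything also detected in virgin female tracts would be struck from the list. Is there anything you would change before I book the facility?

Change how you collect them. Hours inside a female allow her proteins to enter the sample and some of his to disappear. Washing may leave her material behind, while subtraction discards proteins that both sexes make.

Watch virgin pairs after lights-out and gently separate each one five minutes after it joins. Move the male, alive, to a clean vial. Despite the interruption, he will carry on and produce a whole spermatophore. Use your first few pairs to learn when growth stops, and compare the bulb, neck and filling with freshly dissected natural specimens. Collect only finished, undamaged ones.

Snap-freeze each after the same brief interval and put protease inhibitors in the extraction buffer. Proteins can be cut even with the female absent, which implicates enzymes from the male, so ask the facility for a semi-tryptic search.

Support for this approach comes from immunoblots of a single protein, and nobody should assume that the whole proteome matches a natural one. Submit natural spermatophores and virgin tracts from each sex too, using overlaps to flag entries for checking.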